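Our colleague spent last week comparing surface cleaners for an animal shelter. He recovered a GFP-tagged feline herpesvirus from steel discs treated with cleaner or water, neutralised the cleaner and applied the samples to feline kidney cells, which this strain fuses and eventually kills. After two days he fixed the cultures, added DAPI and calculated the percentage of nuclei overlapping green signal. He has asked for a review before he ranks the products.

Add a syncytium measurement based only on DAPI before ranking anything. Fused cells may lose their fluorescence as they die yet remain on the plastic. The present calculation counts those nuclei as uninfected, so a poor cleaner that allowed rapid infection could resemble a good one.

He can reuse his images. He should segment the nuclei without rejecting large aggregates, merge those lying close together and keep groups above a minimum size. Suitable settings will pick up syncytia he has circled by eye and almost nothing in virus-free cultures of matching density. Cultures given only neutralised cleaner will reveal any chemical clumping.

The revised table should list syncytium count and area, green area and total nuclei, each per imaged area. An effective product leaves little fluorescence, few syncytia and an intact monolayer. Sparse wells need caution because detached cells cannot be scored.

The evidence for this fading comes from mouse hepatitis virus in one cell line. He should test it here by superimposing the channels and counting syncytia without GFP.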